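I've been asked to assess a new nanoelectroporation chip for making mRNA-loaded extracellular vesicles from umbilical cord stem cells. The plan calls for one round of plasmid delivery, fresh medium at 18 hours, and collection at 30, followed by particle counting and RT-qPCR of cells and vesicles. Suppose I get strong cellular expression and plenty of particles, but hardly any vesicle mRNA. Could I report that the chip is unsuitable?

I notice that the stimulus is brief and nothing from the first eighteen hours gets measured. Cells recover and their contents turn over, so an early response can leave little trace. Non-growing yeast fed only labelled formate show this: label in their metabolites can rise and then fall despite refeeding, probably because they starve and older carbon dilutes it.

Continued expression could mislead me just as continued feeding does there. If loading ends early, I'd pour the product away at the medium change and reject a working chip.

In adipose-derived stem cells, vesicle mRNA peaks at about 8 hours, no later than cellular mRNA, and is already falling when particle release peaks near 12. Recovery from poration is probably why. With another cell type and device I can only suspect the same, but I can't assume that export lags. I'll collect and replace medium at 4-hour intervals from 0 to 32 hours, counting particles and transcript copies in DNase-treated RNA. Controls without reverse transcriptase should show whether an early signal is plasmid. Then I'll judge the chip on the pooled fractions that hold most of the cargo.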